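Can adding more of something give you less? Ask a protein spectroscopist. In a concentrated sample, a folded protein may clump, and the magnetic resonance signals from its rigid core broaden until they vanish. It looks unfolded, although dilution with a little detergent can bring the signals back.

Or ask someone who makes drug films. Pack more nanoparticles of a poorly soluble drug into a slowly disintegrating gel, and fewer milligrams may come out, probably because the drug precipitates inside. In both cases, the crowded sample misrepresents the dilute one.

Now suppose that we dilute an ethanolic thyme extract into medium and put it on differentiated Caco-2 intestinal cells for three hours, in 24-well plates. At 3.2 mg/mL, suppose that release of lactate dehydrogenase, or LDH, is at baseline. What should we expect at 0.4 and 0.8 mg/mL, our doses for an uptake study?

You want to say baseline again. But the extract's hydrophobic constituents are our drug, the watery medium is our gel, and leakage is the signal that may go missing. We could be underestimating damage, and end up measuring uptake through broken membranes.

So expect anything from no leakage to as much as a mild detergent causes. Some ethanolic extracts peak four to eight times below a dose that looks harmless, probably because the harmful material precipitates higher up. And don't borrow the spectroscopist's detergent, which could itself injure cells. Run seven twofold dilutions, from 3.2 to 0.05 mg/mL, with ethanol constant. Spin cell-free mixtures and look for an absorbance loss that grows with dose. Then read the LDH curve from the bottom, and accept only doses below the first failure.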